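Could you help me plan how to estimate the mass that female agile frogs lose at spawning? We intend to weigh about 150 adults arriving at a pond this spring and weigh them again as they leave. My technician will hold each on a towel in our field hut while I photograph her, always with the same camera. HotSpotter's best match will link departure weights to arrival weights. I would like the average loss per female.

Each difference needs two weights from the same female, so the most valuable change is to photograph her held underwater.

With dry pictures, the right female misses first place about 5–20% of the time. Accepting those links subtracts one animal's weight from another's, while discarding them costs you pairs. Letting her swim is no cure, as that fails for around one in five. Underwater restraint almost always ranks her first. The grip keeps leg markings comparable, and the water probably contributes by eliminating the small skin shadows that HotSpotter matches on dry frogs. Background pattern may cause much of the trouble with dry pictures.

1. Weigh each female before wetting her, in the same way on both occasions.
2. Replace the towel with a plain dish of shallow, clean water, screened from direct light.
3. Rinse her. Have your technician take her ankles without covering any markings and lower her briefly under the surface, back uppermost, easing the hind legs backwards into one standard pose.
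4. Photograph her from directly above with the flash off.
5. Prepare the files consistently, for instance by correcting exposure for skin tone, pointing every head upwards and selecting the entire body with the legs.
6. Query recaptures whose identity you have verified against the full arrival catalogue, with one true match each. For k = 1, 10 and 20, calculate the percentage missed as 100 × true matches ranked worse than k / true pairs queried. Choose the smallest k that loses acceptably few pairs.
7. Inspect that many candidates for every departing female, and leave her unpaired if none has her markings.

Then subtract departure mass from arrival mass for each confirmed pair, and report the mean with its confidence interval. Start the underwater photographs with the very first arrival, since you cannot retake those later.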